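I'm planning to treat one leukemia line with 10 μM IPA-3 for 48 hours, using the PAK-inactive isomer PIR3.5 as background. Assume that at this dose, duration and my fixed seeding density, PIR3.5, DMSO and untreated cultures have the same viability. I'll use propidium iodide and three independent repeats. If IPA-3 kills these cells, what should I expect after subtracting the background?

Best answer: Subtracting an "inactive" condition can mislead when that condition has an effect of its own. In malaria parasites engineered for switchable loss of a transport protein, the switched-on controls can already be defective, possibly from incomplete expression, which hides the protein's contribution.

For that to happen to you, PIR3.5 would have to kill. It does in HL-60, where at 20 μM it can be far more lethal than IPA-3, and that is why it is judged line by line. But yours matches both solvent and untreated cells under your exact conditions. One line at one density also spares you comparisons between cultures with different drug uptake.

Expect a positive difference that fairly reflects IPA-3's killing. Subtract within each repeat and report the mean. The result would argue against redox toxicity shared by the two isomers, though it wouldn't prove PAK specificity. Run it as planned.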